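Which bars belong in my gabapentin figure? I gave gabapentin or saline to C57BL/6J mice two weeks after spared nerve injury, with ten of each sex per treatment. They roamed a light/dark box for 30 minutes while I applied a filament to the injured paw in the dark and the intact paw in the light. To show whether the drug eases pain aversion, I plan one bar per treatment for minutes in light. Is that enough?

**Accepted answer:** Start with saline time courses, one panel per sex. This protocol may produce avoidance in males but none in females, and total minutes can hide that. The evidence is sparse, so check your own mice.

Plot percent time in light in five-minute bins, and score each mouse as last bin minus first. Saline mice should prefer darkness yet shift lightward, judged by their mean, confidence interval and individual scores. If a sex doesn't, gabapentin has nothing measurable to reduce, so label that panel inconclusive. Otherwise, compare gabapentin and saline shifts directly. Merge panels only when both sexes pass and respond similarly.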